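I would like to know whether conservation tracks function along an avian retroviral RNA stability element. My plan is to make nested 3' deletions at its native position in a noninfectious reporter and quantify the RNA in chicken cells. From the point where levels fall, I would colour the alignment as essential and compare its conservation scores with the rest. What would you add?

Add deeper deletions before colouring anything. In at least one such element, several consecutive 3' cuts lower RNA levels, but cutting away the whole flanking hairpin restores them. Your rule would count that dispensable stretch as essential and distort the comparison.

Extend the series two or three cuts past the failures, making sure one clears the neighbouring predicted structure. Run replicates with intact and element-free controls. Then draw the boundary at the shortest construct that still protects the RNA, and score everything 3' of it as dispensable at this site, however conserved it is.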